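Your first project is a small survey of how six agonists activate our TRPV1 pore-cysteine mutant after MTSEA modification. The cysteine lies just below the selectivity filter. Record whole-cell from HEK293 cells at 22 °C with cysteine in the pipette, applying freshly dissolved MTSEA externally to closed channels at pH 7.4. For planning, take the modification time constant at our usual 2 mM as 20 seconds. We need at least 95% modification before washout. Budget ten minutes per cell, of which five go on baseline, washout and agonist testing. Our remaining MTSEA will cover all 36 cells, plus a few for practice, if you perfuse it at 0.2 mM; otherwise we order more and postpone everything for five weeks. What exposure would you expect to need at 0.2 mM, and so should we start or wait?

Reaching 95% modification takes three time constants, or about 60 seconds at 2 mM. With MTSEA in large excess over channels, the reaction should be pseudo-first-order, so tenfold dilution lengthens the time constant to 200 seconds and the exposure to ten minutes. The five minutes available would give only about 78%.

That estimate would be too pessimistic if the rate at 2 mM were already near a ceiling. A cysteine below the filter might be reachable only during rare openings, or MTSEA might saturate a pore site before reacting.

Can the stated facts exclude such a ceiling? Excess reagent ensures that its concentration stays constant during exposure, but does not ensure that the rate is proportional to it. A single time constant fits either case. Proportionality is thus an untested assumption on which a five-week delay would rest, and the survey fits its budget provided dilution slows the reaction no more than fivefold.

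Which case applies is a matter of observation rather than deduction. For a cysteine just below the filter of closed TRPV1, the rate at 2 mM turns out to be near its ceiling, and tenfold dilution roughly halves it. Bound reagent may be waiting for the cysteine to become exposed, though that mechanism is not established and other sites may differ.

The expected time constant at 0.2 mM is then about 40 seconds, so two to three minutes should reach 95%. Start the survey with three minutes of fresh reagent, for eight minutes per cell. Verify the rate on the practice cells before committing the 36, following the irreversible change to its plateau against a reagent-free rundown control. Lengthen the exposure to at least three measured time constants if necessary, and order more only if that exceeds the five minutes available.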